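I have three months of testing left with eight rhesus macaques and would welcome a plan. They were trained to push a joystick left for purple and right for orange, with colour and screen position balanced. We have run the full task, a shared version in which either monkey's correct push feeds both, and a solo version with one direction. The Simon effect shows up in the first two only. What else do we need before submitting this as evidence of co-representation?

Your priority is finding out whether the solo monkeys ever leave the joystick alone. Animals taught only to choose between directions may make the remaining push for both colours. They then score 50% on compatible and incompatible trials alike, producing your pattern without any social process.

1. Today, list each monkey's absolute accuracy, go response rate (H) and no-go response rate (F) in the solo and shared versions, plus any sessions with a passive partner. Accuracy is (H + 1 − F)/2. If H is well above F, skip retraining. If both approach one, the control has failed, and fixing it is the best use of your three months.
2. Show the colours at screen centre. Make errors impossible at first, then permit them, delivering food for appropriate pushes and appropriate waits.
3. Begin with waits of about a second and build to your full response window. Move up only after two 40-trial blocks in a row at 80% correct.
4. Open each test day with a refresher requiring eight out of ten, and make sure that selectivity survives in the test trials.
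5. Give solo sessions both with and without food for waiting, counterbalancing their order. The fed version mirrors your shared task, where a monkey eats after its partner's success.
6. Repeat the full and shared tasks, then fit a binomial mixed model with compatibility, condition and their interaction.

Should the effect appear in lone monkeys, a partner is not needed to produce it. A joystick push is itself spatial, so a single button is worth trying, although that explanation is untested and earlier training could also carry over. Should the effect stay absent alone, add a matched nonsocial control to rule out the partner acting as a landmark. If you cannot repair a failed control in time, write that the data leave co-representation unresolved.

Retraining has little evidence behind it, and reports from different groups conflict, so examine each monkey's new solo effect before choosing your conclusion.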